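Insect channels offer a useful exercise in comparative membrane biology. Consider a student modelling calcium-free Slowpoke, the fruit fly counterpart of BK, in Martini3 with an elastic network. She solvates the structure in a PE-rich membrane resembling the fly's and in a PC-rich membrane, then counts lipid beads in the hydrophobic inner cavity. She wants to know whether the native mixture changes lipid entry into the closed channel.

Such models can stay wet where atomistic pores would dry, and drying may increase lipid entry while erasing membrane differences. She should therefore simulate each membrane both wet and dry. For the dry condition, she removes cavity water and applies V = ½k(R − r)² only to water at distances r < R from the cavity centre, tuning R and k to empty just the cavity. Both conditions need matching weak backbone restraints. She then reports the membrane difference separately for each. Evidence beyond BK is lacking, so she should check hydration against atomistic runs.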